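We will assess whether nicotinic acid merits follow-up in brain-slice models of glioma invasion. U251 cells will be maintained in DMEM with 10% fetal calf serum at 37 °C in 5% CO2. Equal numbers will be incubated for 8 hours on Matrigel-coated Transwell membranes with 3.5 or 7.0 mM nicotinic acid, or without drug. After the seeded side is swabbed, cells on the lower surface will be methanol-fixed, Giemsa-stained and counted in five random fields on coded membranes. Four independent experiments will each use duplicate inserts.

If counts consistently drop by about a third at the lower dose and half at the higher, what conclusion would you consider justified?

I first ask what the treated wells receive besides nicotinate. If the free acid is used, they also get up to 7 mM of acid, which the untreated wells lack. Standard DMEM contains about 44 mM bicarbonate, however, so with CO2 held at 5%, consuming 7 mM lowers the pH by only about 0.08 units. The osmotic change is a few percent at most. I would need a much larger disturbance to explain a halving, so neither worries me once the medium has equilibrated.

Next I wonder whether equal seeding really means equal numbers of cells available to cross. With a doubling time of roughly a day, even complete arrest for eight hours would leave only about 20% fewer cells than in the control, and partial slowing would do much less. Proliferation therefore cannot plausibly account for these drops. Killing or detachment would have to remove about a third to a half of the cells within eight hours. That seems unlikely for a compound that cultured cells generally tolerate at millimolar levels, although a parallel viability and attachment check on Matrigel would be easy. Swabbing and staining losses should be similar between groups, since I see no reason for them to follow dose.

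Finally, I consider what the count represents. A cell must attach, move and pass through matrix to be scored, so slower movement would give the same result as reduced matrix degradation. That limits claims about mechanism, but either effect would be worth examining in tissue.

I would conclude that 3.5–7.0 mM nicotinic acid reduces U251 invasion through Matrigel in a dose-related way, and that brain-slice follow-up is justified. I would carry those concentrations forward while monitoring slice health. The result would not establish a mechanism or efficacy in patients, whose plasma concentrations on ordinary dosing are far lower.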